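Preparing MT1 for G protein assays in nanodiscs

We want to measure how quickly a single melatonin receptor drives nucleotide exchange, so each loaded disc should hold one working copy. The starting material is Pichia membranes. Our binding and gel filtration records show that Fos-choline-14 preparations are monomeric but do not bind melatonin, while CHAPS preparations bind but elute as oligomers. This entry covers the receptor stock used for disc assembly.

1. Extract with 0.25% Fos-choline-14 plus 0.1% CHAPS (w/v), including ligand and cholesteryl hemisuccinate. Fos-choline-14 separates the receptors, and a little CHAPS preserves binding.
2. Run both columns in 0.1% of each. Fos-choline-14 supplies micelles, so CHAPS can stay below its critical micelle concentration of about 0.5%.
3. Never taper Fos-choline-14 below CHAPS by weight during purification. CHAPS-rich buffers seem gentler but restore oligomers, which could load several receptors per disc.
4. Confirm size and binding before assembly, because few mixtures have been tested and many monomers remain inactive.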